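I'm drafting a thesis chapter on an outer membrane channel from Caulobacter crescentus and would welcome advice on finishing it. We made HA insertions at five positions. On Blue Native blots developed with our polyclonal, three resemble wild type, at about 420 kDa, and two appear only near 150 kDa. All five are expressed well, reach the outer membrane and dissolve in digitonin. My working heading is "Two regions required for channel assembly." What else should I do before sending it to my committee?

Hold that heading, because so far you can say only that one serum did not detect two complexes. A polyclonal may bind a mutant's small form well and its assembled form poorly, so your two matching lanes could conceal one working channel and one broken one.

First, prepare paired native blots from each extract and develop them with the serum and anti-HA. Use untagged cells to check specificity, and one of your other insertions, once shown to work, as a positive control. Try a range of antibody concentrations and exposures. Any specific 420 kDa signal means that some complex assembles.

Second, measure activity, since the tag may also go unseen in the complex. Look for the wild-type conductance class among at least 100 insertion events from three or more bilayers, with a null control if the fractions are crude. Add a cellular transport assay at native expression.

Write "impaired assembly or stability" only where both antibodies show solely smaller forms and activity changes accordingly. If normal channels appear but are uncommon, leave room for a partial defect.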